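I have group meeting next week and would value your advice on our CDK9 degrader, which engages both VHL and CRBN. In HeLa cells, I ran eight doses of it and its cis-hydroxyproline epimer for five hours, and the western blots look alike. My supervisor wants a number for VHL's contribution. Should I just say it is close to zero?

Say it is still undetermined. The epimer may build up more inside cells, allowing CRBN alone to match or exceed your parent even if VHL matters greatly.

Get your number by repeating the parent titration, with several time points, in matched wild-type and VHL-knockout HeLa cells. Report the changes in potency and maximal rate.

Then measure both compounds' CRBN engagement, live and lysed, around five hours. Similar lysed IC50s but a lower live IC50 for the epimer would suggest extra exposure. That effect is thinly documented, so it needs checking in your hands.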